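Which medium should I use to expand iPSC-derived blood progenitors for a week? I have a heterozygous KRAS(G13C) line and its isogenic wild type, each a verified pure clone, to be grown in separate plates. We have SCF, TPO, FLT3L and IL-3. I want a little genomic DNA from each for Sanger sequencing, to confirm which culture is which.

Best answer: Putting different genotypes in a common medium can favour one, which matters whenever the answer rests on their relative growth. These mutants can cycle and survive better in SCF plus FLT3L, yet fall behind wild type with IL-3, even while their survivors carry more BCL-xL. Reports are mixed, so you would check that locally before making a growth claim.

You, however, are reading the sequence of pure clones grown apart. Neither can overgrow the other, and a smaller mutant pellet has the same genotype as a large one. Use the usual four-cytokine expansion medium, extract the DNA, and sequence across KRAS codon 13.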